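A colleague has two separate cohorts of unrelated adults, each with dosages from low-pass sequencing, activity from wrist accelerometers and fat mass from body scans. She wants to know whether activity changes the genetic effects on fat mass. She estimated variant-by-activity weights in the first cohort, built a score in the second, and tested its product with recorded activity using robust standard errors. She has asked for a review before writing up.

Replace recorded activity in the product with a polygenic score for activity. Activity is heritable, and fat mass might modify its genetic effects. Recorded activity would then contain g×fat, where g is a genetic value. Her scan would collect g's variants, and her product would contain roughly g²×fat, which predicts fat mass automatically. Neither a separate cohort nor robust errors removes that bias. An additive activity score does not carry g×fat.

With both traits standardized, she should scan activity additively in the first cohort and confirm that the resulting score, S_activity, predicts activity in the second. Using standardized scores, with S_add and S_int built from her original scan's main and interaction weights, she should fit:

fat ~ S_add + recorded activity + S_int + S_int×S_activity + covariates

She should test the product, redo both scans and this model with the traits exchanged, and correct for both tests. A signal in just one direction supports it if the other test was reasonably powered, though it establishes no causal effect. This approach loses power and rests mainly on simulations, so she should simulate null and one-way interactions on her own dosages.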